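Proline substitutions are supposed to hold a shape-shifting protein still for its portrait. In the herpes protein gB, they do block the final shape, but the closed initial shape vanishes too, leaving an intermediate. Both end states contain a straight helix, and prolines probably make that helix unfavourable in either.

Malaria geneticists, meanwhile, delete the gene map2 to make rodent parasites male-sterile, expecting no consequences after fertilisation. The line's DNA tag nevertheless becomes underrepresented in mosquitoes, possibly because later development suffers too. The shared warning is that living things reuse their components, so a change seldom comes with a guarantee of only one effect.

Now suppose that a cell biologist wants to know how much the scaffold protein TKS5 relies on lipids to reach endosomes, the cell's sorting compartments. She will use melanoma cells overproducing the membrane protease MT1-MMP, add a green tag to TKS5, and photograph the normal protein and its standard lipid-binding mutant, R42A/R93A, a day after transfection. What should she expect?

She too is trusting an alteration to be selective, and any additional damage will be charged to the function that she meant to remove. Her counterpart of the vanished closed shape is TKS5's association with MT1-MMP. She should expect the mutant to disappear from endosomes, making lipids look essential when their contribution in such cells is modest.

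No analogy could tell her which residue does what, but that is known. R42A abolishes detectable lipid binding while preserving the association and most recruitment. R93A preserves most lipid binding while abolishing association and recruitment. She should make each separately, test both for binding to lipids and for pulling down MT1-MMP, and judge the lipid contribution from R42A's endosomal brightness at matched expression.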